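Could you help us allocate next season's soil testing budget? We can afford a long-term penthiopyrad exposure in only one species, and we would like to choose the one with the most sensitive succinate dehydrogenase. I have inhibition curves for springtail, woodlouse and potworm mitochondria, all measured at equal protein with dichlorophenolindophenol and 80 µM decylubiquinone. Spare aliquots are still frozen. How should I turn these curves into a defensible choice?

Remeasure before choosing. Decylubiquinone competes with penthiopyrad and may inflate each species' IC50 differently, which could reorder your candidates. Thaw the spares and equalize their uninhibited succinate dehydrogenase activity instead of their protein. With cyanide and rotenone present but no added quinone, titrate succinate-driven cytochrome c reduction at 550 nm. Run parallel curves on 20 mM glycerol-3-phosphate, which uses the same endogenous quinone and complex III. Rank the succinate IC50s where that control is much less sensitive, and flag the rest as possibly involving complex III. Treat the ranking as one input, since uptake and metabolism also govern toxicity.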